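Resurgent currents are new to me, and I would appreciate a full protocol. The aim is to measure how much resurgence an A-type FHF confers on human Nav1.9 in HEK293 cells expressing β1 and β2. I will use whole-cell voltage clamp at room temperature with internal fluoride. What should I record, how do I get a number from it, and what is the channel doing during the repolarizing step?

Plan on getting two numbers. A-type FHFs give Nav1.9 a fast resurgent hump, but the channel also produces a slow, lasting current with or without them. Simply picking the maximum after the tail can therefore show resurgence where there is none.

1. Prepare FHF cells alongside controls with no FHF or with FHF2B. For a positive control, put 1 mM F2A or F4A, the N-terminal FHF peptides, in the pipette. Navβ4 peptide at 200 µM does not work for this channel.
2. Record each cell's peak transient current at −30 mV.
3. Step from −120 to +30 mV for 20 ms, then repolarize for 1 s to levels from +10 to −100 mV.
4. Subtract linear leak estimated where the channels are shut.
5. Overlay normalized traces and find the early hump absent from the negative controls. It is biggest around −85 mV.
6. Take the largest inward current from 4 ms into repolarization until before the slow current develops, and divide it by the transient peak. This timing clears the tail but may miss the summit, and it is not proven better than alternatives.
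7. Read the slow current after 990 ms.

As for what the channel is doing, the slow current's voltage dependence closely follows the overlap between activation and availability. It is therefore probably window current, carried by channels that recover from inactivation and reopen in that range. The match does not settle the matter, and a distinct persistent gating mode is still possible.

Your analysis is the same under either explanation, since it relies on the slow current arriving later and appearing in controls. That late arrival also means that subtracting its amplitude from the hump would make resurgence too small. Report the early ratio as resurgence and the late reading as a separate sustained current.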